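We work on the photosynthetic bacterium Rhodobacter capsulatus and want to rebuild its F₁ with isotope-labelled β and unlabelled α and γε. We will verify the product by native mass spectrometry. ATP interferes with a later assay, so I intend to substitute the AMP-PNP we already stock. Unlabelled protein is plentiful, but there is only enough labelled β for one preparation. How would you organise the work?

Choose the nucleotide with unlabelled protein before committing your labelled β. ATP substitutes can support the early assembly steps yet differ at the last. With AMP-PNP, the largest product may be α₂β₂γε, so ADP and ATPγS are better first candidates. Experience across laboratories is mixed, and only a pilot will tell you how Rhodobacter behaves.

Combine α, β and γε at 3:3:1 in 2 mM MgCl₂ and split the mixture five ways. Add nothing to one portion and 2 mM ATP, ADP, ATPγS or AMP-PNP to the others. After an hour at 4 °C, acquire spectra under the same mild conditions, in ammonium acetate that retains each portion's magnesium and nucleotide.

Your acceptance criterion is a species at M(γε) + 3[M(α) + M(β)], counting tags and allowing for detached ε. Abundant dimers are insufficient. If even ATP fails to give that mass, troubleshoot before judging the substitutes. Check other absences by gel filtration, since fragile complexes can disappear during measurement.

Use a substitute that passes, recalculate the masses for the label, and compare activity with cell-assembled F₁, which may be far more active.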